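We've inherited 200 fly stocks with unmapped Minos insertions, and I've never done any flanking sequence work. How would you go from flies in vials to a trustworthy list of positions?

I'd use inverse PCR and Sanger sequencing in 96-well plates, allowing about a month. First identify the construct and check any stock identifiers in FlyBase, since MiMIC and MB lines may already be mapped. The Drosophila Gene Disruption Project has protocols and primers for both.

Try eight stocks first, with a mapped line and insertion-free flies as controls. Extract DNA from about 15 flies each, digest two flies' worth with Sau3AI or HpaII, and heat-inactivate. Ligate overnight at 4°C in 200 to 400 microlitres, since dilution favours circles. Precipitate, amplify each end with outward-facing primers, and sequence single bands. Repeat failures with the other enzyme, then fall back on splinkerette PCR.

Trim off the transposon, cut each read at the first restriction site, and BLAST against the Release 6 genome. Look for a unique match starting at a TA, which Minos duplicates on insertion. If both ends give sequence, they should meet at the same TA, but one is enough to proceed, since each has a different flank and may amplify poorly. Confirm each site on fresh flies with a genomic primer and a Minos primer, which also catches plate mix-ups. Record coordinate, orientation, gene and evidence, and check that the chromosome agrees with the balancer.

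Multiple bands or mixed traces may mean two insertions. If those are common, or you have easy Illumina access, barcoded tagmentation mapping such as TagMap is better. Keep the marker-scored flies as your source, because unbalanced stocks can lose insertions.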